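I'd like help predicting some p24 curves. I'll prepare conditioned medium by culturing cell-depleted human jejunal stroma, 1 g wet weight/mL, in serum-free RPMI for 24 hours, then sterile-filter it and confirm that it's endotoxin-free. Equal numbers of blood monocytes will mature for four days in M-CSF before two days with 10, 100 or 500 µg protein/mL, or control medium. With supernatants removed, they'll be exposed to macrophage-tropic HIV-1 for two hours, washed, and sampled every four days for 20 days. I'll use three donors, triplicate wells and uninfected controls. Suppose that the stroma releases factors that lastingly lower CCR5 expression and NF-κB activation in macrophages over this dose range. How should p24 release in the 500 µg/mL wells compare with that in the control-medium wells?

Consider what your macrophages experience. After four days in M-CSF they are adherent and fairly robust. They then spend two days with stromal factors and, on your assumption, meet the virus with less CCR5 and a dampened NF-κB response. Fewer virions enter during the two-hour exposure, and those that integrate are transcribed less efficiently. Each later round of spread faces the same obstacles.

The main alternative is that the top dose kills or detaches cells, since dense tissue cultured for a day can leave spent medium, proteases and debris-derived products, and endotoxin testing would not detect these. But cell loss would need to be substantial to mimic a severalfold fall in p24. Your preparation is cell-depleted, so it should consume few nutrients, 500 µg/mL is a modest protein load, and intestinal stroma is a normal home for macrophages. Extensive death seems unlikely. Because equal seeding does not guarantee equal survival, I would count viable adherent cells in the uninfected wells at challenge and at the end, expecting similar numbers.

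You might also wonder whether the cells recover once the conditioned medium is removed, given that sampling continues for 20 days. A transient effect could let them catch up, but you have specified a lasting one. Removing the supernatant also makes direct neutralisation of the inoculum an unlikely explanation. Residual inoculum may contribute a little early p24 in both groups, but should be small beside productive infection.

I expect p24 release at 500 µg/mL to be markedly lower than in control medium. Control curves should climb over roughly the first one to two weeks, then level off or decline, while treated curves stay low or rise slowly. The lower doses will probably fall between them. Absolute values will vary among donors, but the direction should hold in each.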